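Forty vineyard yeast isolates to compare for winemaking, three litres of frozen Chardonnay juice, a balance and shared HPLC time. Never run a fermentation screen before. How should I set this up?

I'd run 15 mL ferments in triplicate, tracking CO2 release by weight loss. With a commercial reference strain and uninoculated blanks, that takes about 1.9 litres, leaving enough for starters and retests.

Pool the thawed juice, supplement to about 200 mg/L assimilable nitrogen, clarify and sterile-filter. Save a starting sample, then dispense into sterile 20 to 25 mL vials with needle-vented septa. Ferment without shaking, which can add oxygen, shift acetic acid and make replicates less consistent. That may not hold in every setup, so practise with the reference first, comparing scatter in a few static and shaken vials.

Inoculate at a million cells/mL from equally aged starters and incubate at 20 °C in randomised positions. Weigh daily to 1 mg, subtracting blank losses. Expect roughly 1.5 g loss over two to three weeks.

Once weights plateau, sniff, centrifuge and freeze. Measure sugars, ethanol, glycerol and acetic acid by HPLC, prioritising clean-smelling finishers if time is tight, then retest your best five.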